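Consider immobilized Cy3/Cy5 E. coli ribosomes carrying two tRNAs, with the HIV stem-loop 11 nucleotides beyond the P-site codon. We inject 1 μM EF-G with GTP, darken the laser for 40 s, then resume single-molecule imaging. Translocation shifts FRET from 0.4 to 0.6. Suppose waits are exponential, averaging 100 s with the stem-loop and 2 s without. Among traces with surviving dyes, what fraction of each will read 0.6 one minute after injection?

The 40 s of darkness hides the moment of translocation for nearly every control ribosome and for about a third of those facing the stem-loop. If we were averaging only the waits whose ends we saw, losing these early events would bias the mean upward. Here, however, we ask which state each ribosome occupies at 60 s, when the laser is back on. Translocation proceeds in the dark and is effectively irreversible, so a ribosome that moved unseen still reads 0.6 and is counted. The gap therefore leaves our answer unchanged.

For exponential waits with mean τ, the fraction translocated by time t is 1 − exp(−t/τ). With the stem-loop, we have 1 − exp(−60/100), or about 0.45. Without it, one minute spans 30 mean waits, and the remaining fraction, exp(−30), is negligible.

We therefore expect about 45% of the surviving stem-loop traces to read 0.6, with 55% still at 0.4, while essentially all of the control traces read 0.6.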